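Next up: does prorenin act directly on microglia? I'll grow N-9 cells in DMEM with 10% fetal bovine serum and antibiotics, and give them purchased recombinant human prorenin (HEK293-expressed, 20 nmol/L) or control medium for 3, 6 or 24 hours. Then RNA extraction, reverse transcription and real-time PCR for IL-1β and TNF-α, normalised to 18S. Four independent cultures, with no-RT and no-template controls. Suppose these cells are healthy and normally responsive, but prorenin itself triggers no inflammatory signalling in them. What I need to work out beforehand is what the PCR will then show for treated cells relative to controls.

Real-time PCR will report IL-1β and TNF-α transcripts relative to 18S, and these rise when something in the medium activates inflammatory signalling. The cells respond to the whole preparation, so with prorenin itself inactive, an increase would need another stimulus from the vial.

Endotoxin is the natural candidate, since N-9 cells respond to it through TLR4 and serum helps deliver it. How much could there be? Prorenin is roughly 50 kDa, so 20 nmol/L is about 1 μg/mL. A common supplier limit of 1 EU/μg would cap the exposure at roughly 0.1 ng/mL of lipopolysaccharide, near the bottom of the response range and about a thousandth of a usual stimulating dose. A lot right at that limit might nudge the transcripts, but this protein is made in HEK293 cells, with no bacterial host to carry endotoxin through purification, and such preparations usually fall well below the limit. Any endotoxin in the serum is shared with the controls. A convincing false induction would need an unusually contaminated lot, and nothing here suggests one.

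I therefore expect treated cells to match controls for both cytokines at 3, 6 and 24 hours: ΔΔCt near zero and fold change near 1, with ordinary scatter across the four cultures. Basal IL-1β may amplify late and so be the noisier of the two. The no-RT and no-template wells should be negative, or show only very late 18S amplification.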